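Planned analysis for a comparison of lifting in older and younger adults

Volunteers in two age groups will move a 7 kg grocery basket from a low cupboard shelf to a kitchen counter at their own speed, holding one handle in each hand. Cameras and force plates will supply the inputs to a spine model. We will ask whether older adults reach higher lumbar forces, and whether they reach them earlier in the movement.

Both outcomes depend on how the basket's load enters the model. For paced, symmetric handling of a 15 kg box, deriving that load from mass overstates most pickup and placement peaks by as much as a quarter and shifts them by up to a tenth of the phase. The likely reason is that the hands receive the full weight while the surface still bears some. Labs disagree in their findings, and our participants, load and pace differ, so we will check the effect locally.

The basket will carry six-axis handle sensors, recorded together with markers and ground reactions. Their forces, moments and points of application, expressed in the laboratory frame, will replace the basket's mass. We will locate pickup and placement from basket height, divide handling into quarters, and extract early and late peaks separately.

For the check, we will rerun several lifts per group using mass alone. A vertical pelvis residual, or artificial balancing force, above 5% of peak net external force will flag any coinciding peak for comparison with the sensor-driven result. The age comparison itself will use only sensor-driven peaks.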